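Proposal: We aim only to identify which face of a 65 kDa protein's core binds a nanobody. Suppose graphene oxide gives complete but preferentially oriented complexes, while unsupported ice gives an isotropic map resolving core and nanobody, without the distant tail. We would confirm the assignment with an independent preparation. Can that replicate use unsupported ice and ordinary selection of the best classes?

Review: A map with a piece missing, built from the dominant classes, speaks only for the prevailing kind of particle. Less common kinds disappear in such processing, so intact complexes may well be among the rejects. That loss matters when their views are needed to complete a whole-molecule map that graphene oxide cannot provide alone.

Here, however, both binding partners are already resolved from all directions. Recovering particles with tails would extend the map far from the contact, without moving the nanobody to another face. Run the replicate as proposed: select the best classes, refine independently, and compare the nanobody's position in the two maps.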